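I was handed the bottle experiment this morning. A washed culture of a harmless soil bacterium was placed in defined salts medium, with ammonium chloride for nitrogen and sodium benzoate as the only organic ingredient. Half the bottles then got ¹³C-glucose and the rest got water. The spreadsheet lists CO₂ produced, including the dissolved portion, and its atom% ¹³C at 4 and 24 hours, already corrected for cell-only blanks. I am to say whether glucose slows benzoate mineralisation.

Can I trust unlabelled CO₂ here? In soil I would hesitate, because microbes can respire sugar while degrading organic matter for nitrogen, and I would add ¹⁵N pool dilution to catch that. But benzoate has no nitrogen, and this medium offers no other organic matter to mine. The standard calculation will do.

With A as atom% ¹³C, I will take benzoate CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), then subtract the water controls at each time. If the difference is clearly negative across replicates, I will report slower benzoate mineralisation.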